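What does a score of zero on a rotating rod mean? A rat recovering from spinal injury may be unable to stay on, or may simply not try. Counting refusals as failures understates recovery. Any test that needs cooperation as well as the quality being assessed shares this weakness.

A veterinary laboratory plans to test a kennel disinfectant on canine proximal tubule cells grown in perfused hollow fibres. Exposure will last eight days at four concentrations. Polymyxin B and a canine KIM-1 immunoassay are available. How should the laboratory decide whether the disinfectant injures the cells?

A released marker needs a kind of cooperation too, and cases that withhold it vanish from the count. Injury corresponds to the rat's ability, and KIM-1 expression and shedding to its willingness. A damaging disinfectant might therefore score zero.

In human tubule chips, on limited evidence, KIM-1 can remain flat at ten times a concentration that kills cells while polymyxin B raises it. Canine fibres may behave similarly, so that control cannot be trusted to validate a negative.

A rat can be retried, but resampling effluent would probably repeat the miss. Instead, count live and dead cells in the fibres at each dose, and measure disinfectant in inflow, outflow and lysates. Death without a KIM-1 rise would confirm the suspicion. Claim no detectable injury only with normal viability and verified delivery.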